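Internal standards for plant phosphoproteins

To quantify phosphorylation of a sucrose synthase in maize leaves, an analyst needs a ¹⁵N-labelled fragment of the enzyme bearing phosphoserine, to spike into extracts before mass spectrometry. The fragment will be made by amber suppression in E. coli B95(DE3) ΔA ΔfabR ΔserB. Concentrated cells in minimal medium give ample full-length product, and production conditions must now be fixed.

Full-length chains arise in this host whether the amber codon receives phosphoserine or is misread, since release factor 1 is absent. With concentrated cells, up to nine chains in ten may lack phosphate. Instead, dilute the starter 1:100 straight into complete labelled medium, induce at OD600 0.6–0.8 and express at 37°C, cooling towards 25°C only for solubility. Roughly 80–90% phosphorylation is a reasonable hope, though poorly established across sites. Measure it on a Phos-tag gel, as shifted over total band intensity, before assigning the standard a concentration.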